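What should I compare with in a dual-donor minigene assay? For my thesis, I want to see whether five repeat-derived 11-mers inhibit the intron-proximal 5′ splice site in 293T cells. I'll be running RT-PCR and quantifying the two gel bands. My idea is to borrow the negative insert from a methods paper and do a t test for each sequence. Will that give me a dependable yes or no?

Not by itself. Negative inserts give conflicting baselines in this setup, and a published one can inhibit the proximal site, masking your inhibitors and making inert sequences resemble enhancers.

Make six to nine unrelated 11-mers as controls. Filter out exonic enhancers, exonic silencers and conserved intronic motifs (five to seven bases, all family members). Run them beside your five in triplicate, scoring distal / (distal + proximal). Throw out a control only when it has a motif and the matching shift, and mention that in your thesis. Keep unexplained outliers on the graph. Test against the average of those left at p < 0.01, compare each effect with their spread, and test again against the most suppressive.

Is this sure to give the right answer? No. It is practical and reveals when controls disagree, but it hasn't been shown to improve the accuracy of calls. Controls can pass the t test themselves, and the strictest comparison can miss weak inhibitors. Still, one control can't show you any of that disagreement, so build the panel and report effects inside its range as unresolved.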